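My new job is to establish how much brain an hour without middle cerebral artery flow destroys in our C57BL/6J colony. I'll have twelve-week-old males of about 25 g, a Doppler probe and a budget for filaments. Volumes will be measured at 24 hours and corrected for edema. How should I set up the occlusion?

Swelling could exaggerate the volumes, but the correction handles that. The harder part is removing exactly one thing from a connected system. Common infrastructure lets a single intervention cause several failures, all booked under one heading. Immunologists meet this when Sec22b knockdown, aimed at one transport pathway, also depletes endosomes that help present antigen, possibly through misrouting.

My temptation would be to close the common carotid for deeper ischemia. But it feeds the posterior cerebral artery too, without basilar backup in about half of these mice. Their lesions could double, and I'd overstate the middle artery's share.

I'll leave it open and pass a 0.23 mm filament, coated for just 1.5 mm, through the external carotid stump. A releasable pterygopalatine tie will limit collateral flow, and I want Doppler readings down by over 80%. Since other groups' results conflict, I'll look for hippocampal and thalamic infarcts myself, rechecking coating length and carotid patency if any appear.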